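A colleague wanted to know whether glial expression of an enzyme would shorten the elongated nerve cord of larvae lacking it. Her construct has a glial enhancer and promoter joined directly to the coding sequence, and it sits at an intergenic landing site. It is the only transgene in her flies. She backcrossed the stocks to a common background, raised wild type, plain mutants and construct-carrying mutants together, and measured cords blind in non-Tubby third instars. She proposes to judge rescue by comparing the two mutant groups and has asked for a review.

Her comparison is the right one. Plain mutants become a misleading baseline when the rescued animals also carry a GAL4 driver that changes the phenotype. For example, repo-GAL4 disrupts a gene required for glial differentiation, and a single copy can worsen cord elongation enough to conceal rescue. Such an experiment must be judged against mutants carrying the same driver.

Here the glial regulatory DNA runs the coding sequence directly, from a site between genes. There is no driver, and no host gene has been interrupted. She can go ahead with the groups she has.

1. Confirm that both mutant groups are homozygous and that every cord was measured between the same landmarks. Count each larva as one observation.
2. Plot the individual lengths and calculate the means for wild type (W), plain mutants (M) and construct-carrying mutants (R). Check that M clearly exceeds W, so that there is a defect to correct.
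3. Estimate rescue as M − R. Its standard error is the square root of the sum of the two squared standard errors of the means. Use a Welch t interval to obtain 95% confidence limits.
4. Calculate the fraction rescued as (M − R)/(M − W). Zero means no correction, and one means a return to the wild-type mean.
5. Read the interval for M − R. If it lies wholly above zero, the construct shortened the cord. A narrow interval around zero indicates little effect, while a wide one leaves the question open.
6. Report R − W with its interval as well, to show how much of the defect remains.
7. Before attributing any rescue to glia, make the usual check that the construct is expressed there and look for expression elsewhere.

The analysis needs no additional baseline cross.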